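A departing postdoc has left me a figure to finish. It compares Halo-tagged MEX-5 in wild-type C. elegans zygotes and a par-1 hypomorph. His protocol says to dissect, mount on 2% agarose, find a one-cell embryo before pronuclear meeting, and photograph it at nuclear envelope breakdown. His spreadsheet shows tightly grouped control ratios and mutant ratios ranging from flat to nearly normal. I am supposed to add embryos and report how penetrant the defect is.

Before calling this partial penetrance, I need to know how old each embryo was when the glass came down. "Before meeting" includes zygotes still setting up polarity, and compression then might unsettle a hypomorph. His tidy controls don't reassure me, since wild type usually copes. Adding embryos his way would preserve any artifact.

So I'll start a fresh set that did its polarizing in the uterus. I'll have everything ready before cutting, note the time of covering, and stage at once by transmitted light. Whatever the genotype, the maternal pronucleus must already be moving toward the paternal one, or the zygote must be further along without having passed breakdown. Simply counting two pronuclei would let the young ones back in. Anything earlier or unclear gets rejected before I see fluorescence, and I won't wait for it to catch up.

At breakdown, I'll divide anterior by posterior midplane intensity after subtracting untagged-embryo background from each.

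I can't predict the size or direction of any change, because this advice comes from one phosphorylation-site mutant. I'll deliberately mount some early, keep them separate, and see whether their average or scatter differs.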